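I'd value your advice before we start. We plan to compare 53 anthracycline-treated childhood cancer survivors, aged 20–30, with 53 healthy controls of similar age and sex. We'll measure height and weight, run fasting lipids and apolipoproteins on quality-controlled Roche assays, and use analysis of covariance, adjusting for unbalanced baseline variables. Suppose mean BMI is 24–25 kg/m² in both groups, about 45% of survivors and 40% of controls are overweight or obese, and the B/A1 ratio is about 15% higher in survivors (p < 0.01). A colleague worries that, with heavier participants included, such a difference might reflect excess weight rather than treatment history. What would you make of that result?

I'd start by asking what excess weight would need to do here. It does tend to raise apolipoprotein B and lower A1, so your colleague's mechanism is reasonable. But including heavier people confounds the comparison only to the extent that weight differs between groups. Your means are within one BMI unit, and 45% versus 40% is about 24 people versus 21.

As a rough estimate, I'd allow the ratio to rise 2–4% per BMI unit. Explaining 15% would then take a gap of around four to seven units. Looking at it another way, even if overweight participants had ratios 30% higher than everyone else, five extra percentage points of them would raise the group mean by only about 1–1.5%. Both estimates fall well short. I'd prespecify BMI as a continuous covariate, whether or not it looks unbalanced, and expect the difference to shrink only slightly. Excluding heavier participants would discard over two-fifths of the sample for little gain.

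I also wonder whether similar BMI could conceal more visceral fat and less muscle in survivors. It could, and that might contribute. However, if treatment produced that body composition, it is one route by which treatment history affects lipids, so the survivor difference would still be real. Waist circumference would be a cheap way to explore it.

I would read the result as a real, more atherogenic apolipoprotein profile in survivors, about 15% higher on the B/A1 ratio, which excess weight as measured by BMI does not explain. Keep the heavier participants and report the adjusted difference with its confidence interval. I'd describe it as associated with childhood cancer and its treatment, since healthy controls cannot separate anthracyclines from the other therapies received.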